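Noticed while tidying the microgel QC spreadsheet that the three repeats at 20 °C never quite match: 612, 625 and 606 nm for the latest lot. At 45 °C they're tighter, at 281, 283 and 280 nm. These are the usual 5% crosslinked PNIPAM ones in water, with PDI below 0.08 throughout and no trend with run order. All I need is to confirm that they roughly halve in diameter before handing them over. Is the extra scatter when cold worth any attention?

No, that scatter is normal, and they're fine to hand over. The averages are 614 and 281 nm, so they shrink to 46% of their cold diameter.

Your cold repeats have a relative standard deviation of only about 1.6%. Larger, swollen particles diffuse more slowly, so a run of the same length averages fewer fluctuations and is a little noisier. With PDI below 0.08 and no drift, there's no reason to rerun them.

Record 614 ± 10 nm at 20 °C and 281 ± 2 nm at 45 °C (mean ± SD, n = 3).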